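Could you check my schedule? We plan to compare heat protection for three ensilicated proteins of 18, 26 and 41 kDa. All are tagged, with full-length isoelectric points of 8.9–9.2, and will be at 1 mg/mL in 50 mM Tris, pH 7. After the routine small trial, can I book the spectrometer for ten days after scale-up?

Sharing a buffer among different proteins makes me pause, because a common setting marks down any candidate that it suits badly. Even one rule for picking time points can favour brain recordings over simulations. In ensilication, acidic or near-neutral proteins can leave you without powder in Tris, and are better started in 50 mM glycine at pH 7.4.

That requires a protein outside the buffer's range, however. Yours all sit near 9, tags included, just where Tris works.

Keep your buffer and make the booking. Allow an hour for the reaction, 24–48 hours for drying and seven days at 37 °C, which leaves a day for release and buffer exchange.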